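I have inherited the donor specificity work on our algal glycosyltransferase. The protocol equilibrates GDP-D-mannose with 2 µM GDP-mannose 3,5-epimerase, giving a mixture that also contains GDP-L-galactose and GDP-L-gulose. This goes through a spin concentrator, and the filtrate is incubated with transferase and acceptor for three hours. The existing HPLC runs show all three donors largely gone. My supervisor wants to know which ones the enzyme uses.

These traces arise from everything that removes a donor: transfer, breakdown and conversion into another isomer. Any epimerase that passed the concentrator would let a transferase with one substrate empty all three pools.

Would traces be enough? Below saturation, the half-life of a non-substrate can be as short as 0.69/((kcat/Km) × [epimerase]). Assuming 0.5% carryover, or 10 nM, and 100,000 per molar per second, I get about 12 minutes. Evidence for such carryover is thin and indirect, so I must check our own filtrate.

I will add fresh GDP-mannose to it, pushing it away from equilibrium, and look for epimerisation over three hours without transferase. If I find any, I will remove the activity by a different method, confirm that the donors are intact, and test again.

Then I will identify the transfer products, sampling early and checking for comigration. GDP-mannose that has never met epimerase gets its own reaction, as do the other donors if I can purify them. Each assignment needs a matching product from an epimerase-free reaction, with donor loss balancing GDP release after correction for a no-transferase control.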